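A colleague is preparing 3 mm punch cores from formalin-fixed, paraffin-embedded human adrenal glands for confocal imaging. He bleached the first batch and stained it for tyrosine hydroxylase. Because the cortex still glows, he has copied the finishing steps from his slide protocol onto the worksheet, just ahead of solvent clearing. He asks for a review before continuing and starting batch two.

Slide protocols usually finish with copper sulfate, but in cleared cores that suppresses the label as well as the pigment. Batch two should receive it between bleaching and antibodies: 10 mM in 50 mM ammonium acetate, pH 5, for three hours in darkness, followed by PBS for an hour twice and then overnight. The benefit outlasts staining and clearing. For batch one, he should try a spare core, expecting weaker staining. With evidence limited and results mixed across laboratories, he should check signal and background separately against identically imaged untreated cores.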